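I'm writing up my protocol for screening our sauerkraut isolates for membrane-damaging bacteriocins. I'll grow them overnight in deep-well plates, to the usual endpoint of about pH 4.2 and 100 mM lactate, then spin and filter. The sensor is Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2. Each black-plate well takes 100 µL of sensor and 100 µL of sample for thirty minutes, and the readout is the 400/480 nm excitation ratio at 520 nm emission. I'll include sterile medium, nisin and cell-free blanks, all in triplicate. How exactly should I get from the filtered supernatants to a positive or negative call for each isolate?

The call is meant to report membrane damage, but the ratio reports cytoplasmic pH, so I need to ask what else in a supernatant could acidify the sensor. Filtration removes producer cells, cell-free blanks handle medium fluorescence, and the ratio largely cancels differences in sensor density.

Acid is harder to dismiss. At pH 4.2, about a third of the lactate is protonated. Mixing gives 100 mM MES and 50 mM total lactate, and I estimate a pH near 5.9, lower if the medium contains acetate. That seems mild, but it leaves roughly half a millimolar of undissociated lactic acid, continually replenished as it crosses intact membranes and releases protons inside. Cells sitting in buffer may struggle to pump those out. I therefore think nonproducers are quite likely to look positive, while sterile medium and nisin both behave perfectly. Neutralizing should reduce this, though the lactate remains, so the negative reference needs to contain it too.

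I'd adjust every filtered supernatant to pH 6.2 with concentrated NaOH, keeping dilution small and equal. I'd also make a mock supernatant from sterile medium with 100 mM lactate at pH 4.2, adjust it identically, and run it with and without nisin on each plate.

After the thirty minutes, I'd subtract the corresponding cell-free blank at each excitation wavelength, calculate 400/480 and average the triplicates. Each isolate's score is the mock ratio minus its own ratio, divided by the mock ratio minus the ratio for mock plus nisin. Zero then means no effect beyond lactate, and one means collapse equivalent to nisin. If those two controls aren't clearly separated, the plate can't be called, and samples and mock need equal further dilution.

As a working cutoff, I'd call an isolate positive when its neutralized supernatant scores above both 0.3 and three standard deviations of the mock scores, and negative otherwise. A positive is a candidate producer of a membrane-damaging bacteriocin.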